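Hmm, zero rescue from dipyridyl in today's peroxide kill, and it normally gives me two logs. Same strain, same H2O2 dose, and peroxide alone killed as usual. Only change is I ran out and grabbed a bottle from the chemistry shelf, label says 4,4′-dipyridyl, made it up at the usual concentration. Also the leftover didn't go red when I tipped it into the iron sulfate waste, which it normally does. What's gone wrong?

You have the wrong isomer. The iron chelator is 2,2′-dipyridyl, whose two nitrogens can grip the same iron ion. In 4,4′-dipyridyl they point in opposite directions, so it cannot chelate iron and block Fenton chemistry. That explains both the lost rescue and the missing red colour, which comes from the ferrous complex of the 2,2′ isomer. Using more will not help.

1. Get 2,2′-dipyridyl, also sold as 2,2′-bipyridine or 2,2′-bipyridyl. It is worth asking the chemists, as it is a common ligand.
2. Make a fresh stock in your usual solvent, typically 100 mM (15.6 mg/mL) in ethanol or DMSO, and discard or relabel today's.
3. Add a drop to fresh ferrous sulfate solution, which should turn red immediately. Old waste is less reliable because the iron oxidises.
4. Repeat with your usual concentration and preincubation, including untreated, chelator-only and peroxide-only controls with matched solvent.

If you need to run before it arrives, 1,10-phenanthroline is a good cell-permeant substitute. Try about 0.1 mM, added 10 to 15 minutes before peroxide, and check that it leaves counts unchanged alone. Deferoxamine also works, but enters cells less readily and needs higher concentrations. EDTA is unsuitable because its iron complex still supports Fenton chemistry.

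Keep today's data, since you have accidentally run a useful non-chelating control supporting iron binding as the basis of your usual rescue.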